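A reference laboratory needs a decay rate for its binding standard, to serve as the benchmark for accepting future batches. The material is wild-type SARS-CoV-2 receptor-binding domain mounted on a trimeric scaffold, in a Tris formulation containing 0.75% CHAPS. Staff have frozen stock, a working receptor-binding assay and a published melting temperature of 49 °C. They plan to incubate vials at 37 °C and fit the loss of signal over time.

Measure the rate near 25 °C, fixing the final temperature from a melting curve in the actual formulation. The reason follows from how signal is lost.

Suppose folded and unfolded molecules interconvert quickly and suffer permanent damage at rates kF and kU. If a fraction f is unfolded, the observed rate is

k = (1 − f)kF + f·kU.

Because kU is often much larger, f must be small for the benchmark to resemble ordinary storage.

Neglecting heat capacity changes, two-state unfolding has ΔG = ΔH(1 − T/Tm). Substituting K = exp(−ΔG/RT) into f = K/(1 + K) gives

f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]),

where temperatures are in kelvin and R = 8.314 J/mol/K.

Anything that preferentially binds the unfolded state lowers Tm. CHAPS probably does so here, since the midpoint is about 49 °C without detergent and about 37 °C at 0.75%. For an illustrative ΔH of 300,000 J/mol, the borrowed value predicts roughly 1% unfolded at 37 °C. The appropriate value predicts 50%, and cooling to 25 °C restores roughly 1%.

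The procedure follows directly.

1. Match any borrowed Tm to the construct and detergent concentration.

2. Acquire tryptophan spectra between 20 and 95 °C, with and without detergent. Locate the onset and steepest point, Tm, of the first transition in barycentric mean wavelength. This also tests the unproven attribution to CHAPS. Repeat it for other proteins or detergents, where reported shifts differ in sign and size.

3. Hold below the onset, initially at Tm minus 10–12 °C. Without a curve, use 25 °C for this formulation.

4. Fit binding on days 0, 1, 3 and 7, normalised to −70 °C stock. An early drop suggests f is too large. Neither retained binding nor absent aggregates proves it small, because cooling permits refolding and aggregation can lag.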